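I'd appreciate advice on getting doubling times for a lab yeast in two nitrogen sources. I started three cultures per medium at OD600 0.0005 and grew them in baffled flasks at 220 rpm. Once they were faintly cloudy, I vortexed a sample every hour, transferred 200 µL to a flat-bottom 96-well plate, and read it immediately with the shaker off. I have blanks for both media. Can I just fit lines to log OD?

Readings like yours come from light scattered by cells that grew in suspension and were still dispersed when measured. Each one therefore reflects the concentration in its flask, and you can fit them in the ordinary way.

A start as low as 0.0005 causes trouble when yeast actually grow in an unshaken well. There they sink and multiply into separate microcolonies, and the signal depends on which colonies fall within the beam. Such assays need a continuous lawn, usually from about OD600 0.01 in 200 µL. Your cells did their growing in shaken flasks and spent only moments in the plate, so your inoculum is fine.

Subtract the matching blank from every value. Keep the points that are clearly above background and within the instrument's linear range, then regress ln OD on time across the exponential stretch. Divide 0.693 by the slope to obtain each flask's doubling time. Report the mean and spread for each nitrogen source, treating the three flasks as your replicates.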